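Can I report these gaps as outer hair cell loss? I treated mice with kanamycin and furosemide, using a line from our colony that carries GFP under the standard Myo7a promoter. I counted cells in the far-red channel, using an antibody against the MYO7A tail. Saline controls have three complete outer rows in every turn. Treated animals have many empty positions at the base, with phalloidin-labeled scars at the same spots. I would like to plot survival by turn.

Most people would count MYO7A-positive cells per length of cochlea and compare them with controls, and that is the right approach here.

Dark basal outer hair cells can mislead when the signal comes from the standard Myo7a promoter. It follows only the canonical isoform, so those cells can be healthy and still show no reporter. Your counts, however, come from the antibody channel. A tail antibody detects the isoforms together, and your controls show that it labels outer hair cells all the way to the base. The promoter plays no part in your measurement, and the scars agree with real loss.

Go ahead and count outer hair cells over a measured length at matched apical, middle and basal positions, ideally blind to treatment. Convert the counts to cells per 100 micrometers. For each turn, percent survival is 100 times the treated animal's density divided by the mean control density. Average repeated fields within each mouse, plot one point per animal per turn, and report the basal gaps as hair cell loss.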